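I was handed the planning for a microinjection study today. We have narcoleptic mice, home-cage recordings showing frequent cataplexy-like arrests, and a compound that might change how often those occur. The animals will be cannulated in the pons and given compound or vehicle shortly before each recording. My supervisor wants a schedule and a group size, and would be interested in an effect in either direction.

What will my controls actually do? Those recordings come from intact animals, whereas mine will have been implanted and freshly infused. That combination can nearly abolish arrests, so even dividing by three would flatter the design. I'll start at 5% of the intact count and bracket it with 2% and 10%.

For a crossover at 80% power and two-sided 5% significance, I need n = 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the total vehicle arrests expected per mouse and R the rate ratio. If m is 0.6, a tripling takes 15 mice, but a halving takes 82. So I can offer to detect a big rise, and should tell my supervisor that a fall would probably be invisible.

The evidence for that discount is limited. I'll record a few animals intact, then implanted, then vehicle-infused, and feed their counts into a negative binomial simulation. Treatments will run in random order, four or five days apart. I'll also report preoperative counts, since a rise might merely undo the procedure's suppression.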